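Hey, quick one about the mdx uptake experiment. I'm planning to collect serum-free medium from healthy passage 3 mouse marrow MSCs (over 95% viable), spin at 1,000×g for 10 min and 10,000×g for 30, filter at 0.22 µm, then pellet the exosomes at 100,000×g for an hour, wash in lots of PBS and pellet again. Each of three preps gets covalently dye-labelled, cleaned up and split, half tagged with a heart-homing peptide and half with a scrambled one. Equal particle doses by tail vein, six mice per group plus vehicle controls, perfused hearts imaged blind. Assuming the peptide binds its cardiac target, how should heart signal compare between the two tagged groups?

The dye reports where labelled particles end up, and perfusion clears those still in the blood, so heart signal reflects what bound or was taken up. Organelle debris could in principle pellet with the exosomes, but healthy cultures shed little, and your 10,000×g spin and filter remove most of it. Splitting each prep puts any remainder equally in both groups, so it won't create a difference.

I'd expect brighter hearts with the homing peptide than with the scrambled one. The scrambled group should show some nonspecific uptake above vehicle background. Liver and spleen will still take much of both doses, but the extra cardiac signal would reflect peptide targeting.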